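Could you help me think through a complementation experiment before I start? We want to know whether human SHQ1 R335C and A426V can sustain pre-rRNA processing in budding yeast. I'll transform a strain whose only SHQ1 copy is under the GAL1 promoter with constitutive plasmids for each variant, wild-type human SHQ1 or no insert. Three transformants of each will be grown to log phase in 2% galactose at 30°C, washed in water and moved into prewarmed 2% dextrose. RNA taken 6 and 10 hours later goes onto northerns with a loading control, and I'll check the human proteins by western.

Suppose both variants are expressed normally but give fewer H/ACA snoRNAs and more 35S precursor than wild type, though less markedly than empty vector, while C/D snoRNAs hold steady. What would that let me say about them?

The first concern is leftover yeast Shq1. The GAL1 promoter overproduces it, and dextrose stops new synthesis without removing existing protein. At a rough doubling time of two hours, growth would dilute it about eightfold by 6 hours and thirtyfold by 10, with turnover removing more. To hide the variants' defects, the remainder would have to sustain H/ACA snoRNP assembly, yet the empty-vector cells lose these RNAs and accumulate 35S. Carryover may soften the early differences, but depletion is evidently sufficient.

Carryover also need not cancel exactly between strains, because slower cultures dilute old Shq1 and stable snoRNPs less. That would flatter the most impaired strains, however, and narrow the gaps. It would not readily put the variants below wild type or above empty vector. Comparing them with wild-type human SHQ1 also accounts for the shared carbon shift and the general handicap of a human protein working with yeast partners.

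Normalisation is another possible mismatch. Mature rRNA dominates total RNA and can decline when processing fails, so equal loading need not represent equal cell numbers. Such an error would move both snoRNA classes together, so it cannot explain H/ACA RNAs falling while C/D RNAs hold steady.

The result would therefore support R335C and A426V being partial loss-of-function variants in yeast at 30°C. Both retain some activity, since they outperform empty vector, but neither sustains H/ACA snoRNA accumulation or early pre-rRNA processing as well as wild-type human SHQ1. Normal protein levels point to impaired function rather than insufficient expression. The likeliest explanation is poorer chaperoning of Cbf5, the yeast dyskerin, with loss of snR30 and snR10 delaying the early cleavages, although these blots would not establish the molecular defect or its severity in human cells.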